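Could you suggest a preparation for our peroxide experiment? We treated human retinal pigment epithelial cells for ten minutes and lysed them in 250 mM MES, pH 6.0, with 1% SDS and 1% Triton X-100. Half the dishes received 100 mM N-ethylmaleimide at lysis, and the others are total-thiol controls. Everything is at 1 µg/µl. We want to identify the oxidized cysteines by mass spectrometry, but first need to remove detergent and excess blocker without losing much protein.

Take both sets directly into SP3 cleanup on carboxylate magnetic beads. Skip the customary adjustment to pH 7 or above, which would encourage thiol oxidation in your unblocked controls. Your buffer should leave only about a tenth of the protein unbound, or less, with or without blocker. Although beads and SDS-coated proteins share a negative charge, that predicts capture poorly, apparently because ethanol-induced aggregation dominates.

Shear the DNA and finish blocking at 55 °C for 30 minutes. Mix 200 µl of lysate with 2 mg of beads in 40 µl for five minutes. Shake with 400 µl of absolute ethanol for another five, magnetize for two, and reserve the supernatant. Wash twice in 80% ethanol. When your thiol labeling scheme reaches digestion, use 50 mM HEPES, pH 7.7, with Lys-C and trypsin each at 1:100 by mass, and combine two elutions.

Compare the first supernatant with input dilutions on a gel, correcting for volume. Should loss greatly exceed 10–20%, look first at ethanol content, bead quantity and residual long DNA.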